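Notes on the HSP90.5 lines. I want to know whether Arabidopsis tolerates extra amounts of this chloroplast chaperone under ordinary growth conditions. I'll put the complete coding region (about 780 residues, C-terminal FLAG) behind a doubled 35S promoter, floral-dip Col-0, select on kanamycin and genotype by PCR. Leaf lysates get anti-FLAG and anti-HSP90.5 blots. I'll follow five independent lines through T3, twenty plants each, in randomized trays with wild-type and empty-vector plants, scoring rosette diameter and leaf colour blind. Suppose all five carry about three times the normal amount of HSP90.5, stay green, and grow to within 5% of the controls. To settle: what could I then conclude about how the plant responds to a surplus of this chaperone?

Let's ask what separates our lines from the controls, besides extra chaperone. The empty vector covers transformation and the marker, and five independent insertions cover position effects. That leaves the tag, and the way we chose the lines.

Could FLAG make the surplus inert, so that we see false tolerance? It would have to disable most of the added protein. Import depends on the N-terminal transit peptide, at the opposite end, and we can check it on our blots, since unprocessed precursor would run several kilodaltons above the mature band. Dimerization does use the C-terminal domain, but through internal helices, and HSP90s generally accept short terminal tags. Wholesale inactivation is unlikely, although complementing a null mutant would be the formal proof.

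Could kanamycin selection hide sensitive plants? We might discard pale transformants with extreme expression or cosuppression. That limits what we can say about higher doses, but it can hardly explain away five lines that stay healthy through T3 with a measured surplus.

So we can conclude that Arabidopsis tolerates roughly three times its normal HSP90.5, supplied as the tagged protein, with no visible colour change and no more than about a 5% effect on rosette diameter under ordinary conditions. Higher doses and stress responses remain untested.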